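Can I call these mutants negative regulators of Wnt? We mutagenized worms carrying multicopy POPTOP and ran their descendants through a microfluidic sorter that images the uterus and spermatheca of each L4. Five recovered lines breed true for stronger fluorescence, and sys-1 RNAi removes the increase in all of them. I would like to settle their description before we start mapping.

Not yet. In the L4 somatic gonad, this array can brighten as POP-1 accumulates in nuclei. Disabling LIT-1, which activates the pathway by promoting POP-1 export, roughly doubles or triples the signal, so your sorter could be collecting broken activators. Your sys-1 result cannot distinguish them, because the array needs SYS-1 either way.

Labs have had mixed results, so test this on your chip. Shift temperature-sensitive lit-1 animals and controls for the last day, subtract background, and divide mutant intensity by control intensity.

Then do the two experiments that decide the matter. First, cross in GFP::POP-1 and measure nuclear levels in the gonad itself. Second, count seam cells with a nuclear marker. Expect 16 per side normally, fewer with weakened signaling, and around 40 when POP-1 repression is lost.

If a line has extra nuclear POP-1 and missing seam cells, its gene probably restrains POP-1 and may be a positive regulator. Seam fate is only indirect evidence about the gonad, so leave a line unclassified unless both measurements agree.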